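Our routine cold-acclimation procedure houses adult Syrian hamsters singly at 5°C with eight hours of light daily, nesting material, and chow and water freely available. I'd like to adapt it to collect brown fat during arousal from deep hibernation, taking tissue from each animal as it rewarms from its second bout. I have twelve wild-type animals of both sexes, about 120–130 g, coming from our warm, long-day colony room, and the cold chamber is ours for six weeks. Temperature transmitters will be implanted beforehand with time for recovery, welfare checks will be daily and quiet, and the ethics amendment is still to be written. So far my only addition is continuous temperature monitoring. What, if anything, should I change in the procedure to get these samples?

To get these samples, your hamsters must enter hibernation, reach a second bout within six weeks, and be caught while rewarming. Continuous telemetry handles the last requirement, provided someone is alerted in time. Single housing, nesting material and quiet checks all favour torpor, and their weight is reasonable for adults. The deadline is less secure, so consider what would prompt a hamster fresh from a warm room to hibernate that soon. With unlimited chow it can meet the cold by eating more. Reducing its food should make torpor more worthwhile, provided its brown fat has first developed enough to rewarm it.

No amount of reasoning would establish whether that gains enough time. The experimental evidence suggests that cold and short days alone take roughly three months, and that a gradual food shortage can remove about two of them. Animals of your weight are good candidates, though the exact regimen has been tried in few settings.

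Keep your routine for three weeks, then empty the food caches and ration each animal to 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. Water and nesting material stay. Most should enter deep torpor near day 31, leaving time for the first few cycles. Use the records to verify that each first bout ends in spontaneous rewarming, then collect during the second rise.

Obtain explicit approval for this restriction in your amendment, including the weight loss and bout duration at which an animal must be rescued, since those that cannot arouse may die.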